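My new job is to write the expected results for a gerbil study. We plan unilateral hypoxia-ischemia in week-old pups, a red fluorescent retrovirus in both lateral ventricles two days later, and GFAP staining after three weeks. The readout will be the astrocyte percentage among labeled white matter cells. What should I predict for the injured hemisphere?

I notice that I'd be dividing by something the injury could change. A sinking denominator lifts a result even when the numerator hasn't moved. Lipid measurements suffer this when an enzyme knockdown lowers the precursor used for normalization, making unchanged lipids seem to accumulate. My equivalent is the red cell total, and a drop there could pass for extra astrocyte production.

In neonatal rats, this timing labels fewer cells on the injured side despite stem cell expansion, probably because the dividing progenitors that the virus needs have been killed. I'll predict a smaller total in gerbils too, but only as a suspicion.

To test it, I'll count dividing subventricular cells on injection day and labeled cells 48 hours later. Both should be lower on the injured side if the explanation carries over. At three weeks, I'll multiply the fold change in astrocyte share by the injured-to-contralateral ratio of labeled white matter cells, and claim an increase only if the product exceeds one.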